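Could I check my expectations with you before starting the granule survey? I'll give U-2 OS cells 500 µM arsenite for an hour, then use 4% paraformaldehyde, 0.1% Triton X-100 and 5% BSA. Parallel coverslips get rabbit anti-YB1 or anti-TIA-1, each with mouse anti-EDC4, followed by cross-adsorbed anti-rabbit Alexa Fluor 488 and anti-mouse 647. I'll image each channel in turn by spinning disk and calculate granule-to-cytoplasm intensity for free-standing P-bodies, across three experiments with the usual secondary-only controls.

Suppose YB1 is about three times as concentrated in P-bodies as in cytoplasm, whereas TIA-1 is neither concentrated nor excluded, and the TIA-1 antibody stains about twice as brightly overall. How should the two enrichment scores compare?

Each score divides a P-body's intensity by cytoplasmic intensity in the same channel, so after background subtraction, an antibody that stains twice as brightly doubles both numbers and cancels out. Could the bright EDC4 signal leak across and inflate the scores? Alexa Fluor 647 would have to be excited at 488 nm and emit through your green filter. It absorbs very little there and emits around 670 nm, so with sequential imaging its contribution is negligible.

Expect about 3 for YB1 and about 1 for TIA-1, a roughly threefold difference. YB1 will stand out at the EDC4 spots, while TIA-1 will look the same there as in the surrounding cytoplasm.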